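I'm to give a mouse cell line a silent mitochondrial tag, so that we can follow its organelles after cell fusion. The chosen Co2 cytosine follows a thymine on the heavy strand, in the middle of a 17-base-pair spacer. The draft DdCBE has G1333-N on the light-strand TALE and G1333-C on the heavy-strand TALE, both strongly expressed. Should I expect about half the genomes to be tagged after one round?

That forecast treats the two placements of a split enzyme as equivalent. Yet swapping fragments between anchors can shift which strand gets modified, probably by turning the enzyme relative to the helix.

For this split, the favoured strand is known to be the one that the G1333-C TALE doesn't recognize. Our draft therefore favours the light strand, and my tag is on the heavy one. I expect it to underperform, by an amount I can't predict, and faint tagging could hide real mitochondrial transfer.

I'll move G1333-C to the light-strand TALE and G1333-N to the heavy-strand TALE, then sequence both versions in sorted cells after a week. Selected pairs can reach 40–70%. Since the tag must be harmless, I'll also sequence the whole mitochondrial genome. If stray edits are high, I'll reduce expression with a 3′ ribozyme plus T2A linkage and recheck the tag.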